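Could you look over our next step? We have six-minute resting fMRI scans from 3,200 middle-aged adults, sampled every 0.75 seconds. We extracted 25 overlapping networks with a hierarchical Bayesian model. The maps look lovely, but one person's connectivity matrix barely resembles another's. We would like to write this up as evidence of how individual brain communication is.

That paper could mistake spurious edges for individuality. Each coarse network probably forces several distinct signals into one time course.

Refit with stochastic PROFUMO at 100 and 150 modes, which retains broad networks while adding overlapping subcomponents. First count the non-empty, non-artefactual modes in group and subject maps. Classic PROFUMO may leave only about 40, and changing versions does not guarantee more.

Then correlate Fisher-transformed, regularised partial correlations between people. Expect sparser, much more similar matrices, even from six minutes. Because the group prior could inflate agreement, repeat using time courses regressed without it.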